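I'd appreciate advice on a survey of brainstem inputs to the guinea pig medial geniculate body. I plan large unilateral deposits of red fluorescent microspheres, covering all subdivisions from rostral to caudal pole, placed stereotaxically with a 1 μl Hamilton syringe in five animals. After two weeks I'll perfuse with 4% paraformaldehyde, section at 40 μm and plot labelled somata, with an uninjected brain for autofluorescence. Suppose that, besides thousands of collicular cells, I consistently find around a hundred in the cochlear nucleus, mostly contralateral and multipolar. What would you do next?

Your readout is red fluorescence from beads carried back from the deposit. Lipofuscin can also look granular, but it glows through several filters, would appear in the uninjected brain and should be bilaterally symmetrical. It wouldn't produce a consistent contralateral population.

Could the beads instead have reached terminals in neighbouring nuclei? Large deposits may cross a border, but microspheres diffuse very little, leave a sharply visible deposit and are poorly taken up by intact passing axons. If there were no projection to the geniculate, confined deposits would leave the cochlear nucleus empty, and counts would follow the amount of spill. Similar labelling across five animals makes that unlikely as the whole explanation. Nor do beads cross synapses, so the heavily labelled colliculus cannot have passed them on.

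I would read this as a sparse, direct, mainly crossed projection from the cochlear nucleus, and go on to map it. Document the deposit boundaries in your existing sections and assign the cells to dorsal or ventral cochlear nucleus. Then inject an anterograde tracer there and look for geniculate boutons. Small retrograde deposits in individual subdivisions would refine the target, with the medial division the best first choice.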